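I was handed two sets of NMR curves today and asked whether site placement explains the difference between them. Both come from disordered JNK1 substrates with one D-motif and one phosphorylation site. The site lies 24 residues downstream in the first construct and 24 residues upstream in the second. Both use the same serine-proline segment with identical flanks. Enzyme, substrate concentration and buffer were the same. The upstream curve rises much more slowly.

When would blaming position mislead me? It would if the sites also differed in sequence. JNK1 prefers serine to threonine and responds to flanks, so those differences can masquerade as a distance effect among downstream sites.

Here, though, the segment is identical, so nothing needs untangling. I'll compare the rates directly and attribute the gap to placement, specifically orientation. Strong upstream suppression is what I would expect. Evidence for that is limited and varies among labs, so I'll check that the gap holds in my replicates, then write it up.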